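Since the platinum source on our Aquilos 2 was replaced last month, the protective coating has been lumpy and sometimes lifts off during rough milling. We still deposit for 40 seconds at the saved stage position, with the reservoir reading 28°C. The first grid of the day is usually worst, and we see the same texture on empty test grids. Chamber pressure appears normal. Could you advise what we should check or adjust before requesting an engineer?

The likeliest cause is a burst of gas from the new source when the valve first opens, giving a thick, porous coat. That fits the first grid being worst. Let the reservoir sit at temperature for at least 30 minutes, then purge the GIS for one to two minutes before loading samples. Repeat until the pressure rise on opening is reproducible, since normal base pressure says little about flow.

Next, a fresh source may deliver more precursor, or the needle may have shifted during replacement, so your saved settings could now be overcoating. Check the needle distance against earlier records, then coat test grids for 10, 20 and 40 seconds after purging and cut cross-sections. Choose the time that reproduces your old thickness, typically around 0.5 to 1 µm. If even short coats are lumpy, lower the stage by 1 to 2 mm to soften the flux.

For remaining lift-off, check for frost before coating, sputter a thin platinum layer first if you can, and cure the coat with brief, low-current ion imaging before rough milling.

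Call the engineer if a few days of purging and shorter coats don't help, or sooner if the needle looks misaligned or the pressure bursts stay erratic. Ask them to check the valve, source fill and actual reservoir temperature.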